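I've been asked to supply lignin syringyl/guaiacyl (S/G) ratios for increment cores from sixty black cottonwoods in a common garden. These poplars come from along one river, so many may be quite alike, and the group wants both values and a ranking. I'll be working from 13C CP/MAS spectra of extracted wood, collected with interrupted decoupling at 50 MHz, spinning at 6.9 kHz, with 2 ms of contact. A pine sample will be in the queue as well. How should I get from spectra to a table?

The ranking is what makes me wary of simply subtracting the pine. That would distinguish the extremes, but it compresses the range and can't order close neighbors. The values would also be around half of those from HSQC or pyrolysis mass spectrometry. I want a constrained fit, which usually gets within about 0.3 of HSQC, apart from running high at the very bottom.

First I need the components. S goes at 153 ppm, and G gets two peaks, at 148.5 and 146.5 ppm. Anything nearby that spills into my window gets a peak too. I'll start them all at 90% Gaussian and 10% Lorentzian.

Next I need starting positions and widths, ideally from two-dimensional spectra of 13C-enriched wood. If I can't get those, I'll borrow widths from the pine and from the core richest in S, and test that unproven shortcut against HSQC.

Then I'll pick an ordinary-looking core and refine on it alone, with no center straying more than 0.1 ppm. After that, centers, widths and shapes stay locked. I must make sure the script really frees only the amplitudes, because the whole comparison rests on every core sharing one model. Each table entry will be the fitted area ratio A(153) / [A(148.5) + A(146.5)].

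I'll make seven passes through all of this, spreading the starting Gaussian fraction from 90% to 10%, and list each core's mean and standard deviation. I'll head that last column "fitting sensitivity" so that nobody mistakes it for accuracy.

Other labs' results are mixed, so my first job is to process a handful of low, middling and high cores by both fitting and subtraction. If they agree, either is acceptable and I'll keep the fit. If they don't, those cores go for HSQC. Should it sit far from both, I'll offer only trends tied to my method. Otherwise, I'll process all sixty with the one it favors.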